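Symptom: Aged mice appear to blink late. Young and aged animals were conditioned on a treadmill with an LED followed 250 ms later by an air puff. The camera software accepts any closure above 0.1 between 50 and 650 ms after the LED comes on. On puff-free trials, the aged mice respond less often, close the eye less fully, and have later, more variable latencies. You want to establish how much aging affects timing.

Possible cause: The software is accepting random twitches. Weak learners produce few true blinks to outnumber them, so averaging all detections makes timing look late and erratic. Twitches spread evenly over this window average 350 ms. If they supplied a quarter of detections, a true 150 ms onset would read as 200 ms.

Check: Graph closure size against onset and against peak time for each age, looking for small events strewn across the window. Run the detector on stretches without stimuli to estimate false detections.

Main fix: Enter the size of every response as a covariate, without centering it by animal or age group. Fit both latencies separately:

`latency ~ age_group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Verify: With age labels hidden, choose a cutoff above the twitches and refit. Recalculate each mouse's standard deviation divided by its mean at that cutoff, because correcting means leaves the excess scatter. A delay that disappears may reflect weak learning.

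Caution: Distrust the adjustment if the ages share few response sizes. Keep the uncorrected result in your report, as aging could change size and timing together.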